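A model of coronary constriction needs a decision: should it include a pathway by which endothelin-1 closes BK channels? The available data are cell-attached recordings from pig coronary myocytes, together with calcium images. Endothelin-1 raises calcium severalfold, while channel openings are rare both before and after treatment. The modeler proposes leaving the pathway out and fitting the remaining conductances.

Start with what generates the openings. At a given voltage, approximate the mean number of open channels as NPo = A(c) × (1 − f), where A increases with calcium c, and f is the fraction suppressed by receptor signaling.

The after-to-before ratio is then

R = [A(c_after)/A(c_before)] × (1 − f).

If calcium multiplied A by five while f was 0.8, R would equal one. Sparse openings also make R imprecise. These recordings therefore cannot justify dropping the pathway.

To recover f, make the calcium terms equal. Chelation would do so, but it shrinks A and may abolish f if the signaling needs calcium. Equalize them at a high level instead. Apply 1 µM ionomycin in saline with 1.8 mM calcium, record until activity is stationary, and add endothelin-1 without withdrawing ionomycin. Now

f = 1 − NPo(endothelin-1 plus ionomycin)/NPo(ionomycin).

This design has narrow experimental support, so test its assumptions: constant calcium by imaging, constant voltage by unitary amplitude, and negligible rundown by vehicle application. Retain the pathway if suppression exceeds that with vehicle, but treat its strength at physiological calcium as unknown.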